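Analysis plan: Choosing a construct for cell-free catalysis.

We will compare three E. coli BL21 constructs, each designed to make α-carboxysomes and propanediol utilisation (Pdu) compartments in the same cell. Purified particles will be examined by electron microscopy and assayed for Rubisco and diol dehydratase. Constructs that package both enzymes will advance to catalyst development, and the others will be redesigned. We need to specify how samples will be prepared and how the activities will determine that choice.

The usual approach is to purify particles once per construct and assay everything in that sample, but this can make a recovery failure look like a packaging failure. In Salmonella LT2 producing these two compartments, each standard purification yields the activity of its own enzyme and none detectable from the other. Both nevertheless yield intact, similarly sized polyhedra and carboxysome shell proteins, so either sample looks complete. It is not established that this carries over to BL21. We will use both procedures by default, since relying on one could lead us to discard a good construct.

1. Each culture will be separated into two lots of intact cells so that the starting material matches. Each lot will follow its standard protocol without modification.

2. The carboxysome lot will be sonicated in Tris, EDTA, magnesium and bicarbonate buffer plus 10% CelLytic B. A 12,000 × g clarification will precede pelleting at 47,000 × g. The resuspended pellet will pass through 10–50% sucrose at 105,000 × g for 30 minutes, and we will retain the 40% fraction.

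3. The Pdu lot will receive 50 minutes of room-temperature lysis with lysozyme and DNase I in a 2:3 mixture of Tris, KCl, magnesium and propanediol buffer with B-PER II. After clarification at 12,000 × g, particles will be pelleted at 20,000 × g for 20 minutes, washed, resuspended and clarified once more.

4. Equal protein from each preparation will go into both enzyme assays, producing a two-by-two table for every construct.

5. We will read each enzyme across both preparations. Where its activity lies mainly in one, we will conclude that the other under-reports it. The table will describe recovered activity, which need not account for everything in the cell.

No construct will be redesigned because an enzyme is missing from the other compartment's preparation. Those showing both activities in purified particles will advance, even when the activities come from separate tubes.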